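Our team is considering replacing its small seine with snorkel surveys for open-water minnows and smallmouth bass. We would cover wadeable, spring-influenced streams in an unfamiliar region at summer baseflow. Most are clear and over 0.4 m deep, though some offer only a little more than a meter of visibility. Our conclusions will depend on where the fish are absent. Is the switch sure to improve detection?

Start by running both methods twice at 10–15 sites likely to hold your fish, several of them with 1–1.5 m visibility. Alternate the order, and verify some sightings by capture.

No, the improvement is not guaranteed, but it is likely. In mostly clear streams of this type, snorkeling typically detects these fish two to three times as often as a small seine. Staying with the net alone leaves more occupied sites recorded as empty. In some regions, though, the two can find redspot chub and young bass about equally often.

Don't dismiss snorkeling just because the view gets worse. Seine detection also declines at murkier sites, so compare the two in the same water. Snorkeling may stay ahead to about 1 m, but evidence there is slim, which is why your check needs those sites.

Adopt snorkeling wherever horizontal Secchi visibility exceeds 1 m, moving upstream at about 2 m per minute. Raise that threshold if it wins only in clearer water, and retain the seine if it does better or turns up fish your observers miss.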